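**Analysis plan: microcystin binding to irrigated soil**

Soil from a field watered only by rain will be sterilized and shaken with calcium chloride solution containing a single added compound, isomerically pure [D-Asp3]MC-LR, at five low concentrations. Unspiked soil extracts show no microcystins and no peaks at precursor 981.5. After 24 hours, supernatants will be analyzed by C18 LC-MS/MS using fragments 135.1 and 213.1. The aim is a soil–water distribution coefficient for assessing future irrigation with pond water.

**Choice of transitions.** We will quantify on 981.5 → 135.1 and qualify on 213.1. These generic fragments can overstate [D-Asp3]MC-LR when it is a minor companion of naturally occurring MC-LR. Such material may carry isomers missing an Adda backbone methyl, which coelute and satisfy the usual identity criteria. Fragments 539.3 and 375.2 are then needed to distinguish the analyte.

In this design, the sole microcystin is the pure compound we add, and the soil contributes none. The interfering isomers have no source, so the weaker selective ions would only cost sensitivity.

**Measurement.** Calibrants will be prepared in blank soil supernatant to account for ion suppression. Peaks must match them in retention time and ion ratio. Soil-free tubes will reveal losses to the vessel.

**Calculation.** The amount sorbed per unit mass will be q = (C₀ − Cₑ)V/m, where C₀ and Cₑ are the initial and equilibrium concentrations, V is solution volume and m is dry soil mass. We will report Kd = q/Cₑ over the range where sorption is linear.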